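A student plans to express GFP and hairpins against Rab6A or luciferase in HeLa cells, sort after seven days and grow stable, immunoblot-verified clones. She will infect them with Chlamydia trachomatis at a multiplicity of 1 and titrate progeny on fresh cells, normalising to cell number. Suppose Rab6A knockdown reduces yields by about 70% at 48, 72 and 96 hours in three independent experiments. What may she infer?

The titration measures infectious elementary bodies recovered per host cell, so a 70% reduction means roughly a threefold fall in productive output. Its persistence from 48 to 96 hours argues against a simple delay, since a culture that was merely late should begin to catch up. The later harvests may include reinfection, so 48 hours gives the cleanest measure of one cycle.

One alternative is that prolonged knockdown leaves the cells too unhealthy to support the bacteria. Cell loss alone would require about two thirds of the cells to disappear, and normalising to cell number largely accounts for that. The surviving cells would instead have to be badly impaired despite having expanded from single cells into stable lines. Progressive deterioration would also tend to widen the deficit over time, whereas it stays constant. A modest fitness cost is possible, but general sickness is an unlikely explanation for an effect this large.

A second possibility is a peculiarity of a clone or hairpin. The luciferase control accounts for GFP, sorting and hairpin expression, while the immunoblot confirms depletion, but neither excludes off-target silencing. This would matter most if the result rested on one clone, and agreement among independent clones and hairpins, or rescue, would settle it. Nothing described points to such an artefact, and Rab6 is recruited to the C. trachomatis inclusion, which makes an on-target effect plausible.

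She may therefore infer that Rab6A knockdown substantially and persistently reduces infectious progeny, most likely because Rab6A is needed for efficient chlamydial development in HeLa cells. Hairpins commonly deplete the Rab6A′ splice form as well, so the claim should cover both unless hers distinguish them. The yield does not show that Rab6A is essential, nor whether entry, replication or maturation is affected, and a specific trafficking defect would need its own measurement.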